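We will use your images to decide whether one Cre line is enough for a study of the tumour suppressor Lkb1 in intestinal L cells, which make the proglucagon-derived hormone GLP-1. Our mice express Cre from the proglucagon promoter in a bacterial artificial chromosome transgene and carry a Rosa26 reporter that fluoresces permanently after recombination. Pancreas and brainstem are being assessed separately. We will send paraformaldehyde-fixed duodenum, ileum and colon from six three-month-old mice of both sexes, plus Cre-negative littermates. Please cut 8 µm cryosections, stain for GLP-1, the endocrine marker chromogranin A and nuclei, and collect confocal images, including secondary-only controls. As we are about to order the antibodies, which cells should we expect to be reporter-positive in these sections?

A fluorescent cell tells us that Rosa26 recombined at some point in that cell or an ancestor. It need not be making proglucagon now, so we have to consider everything that has expressed Cre since conception. Most GLP-1-positive cells should be labelled, sparsely in duodenum and more densely in ileum and colon.

Some labelled epithelial cells will probably lack GLP-1, because related endocrine cells share hormone programmes and change them as they mature. Chromogranin A should identify many of these, so they pose little difficulty. Autofluorescent macrophages could mimic labelling, but the Cre-negative littermates will reveal that. Recombination in epithelial stem cells would matter more, although it would produce obvious ribbons running up from the crypts. Without stem cell labelling, epithelial turnover will have erased any embryonic marking long before three months.

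That turnover does not clear the tissue underneath. Fibroblasts and smooth muscle are long-lived or locally renewed, so even brief Cre expression in an embryonic precursor, whether native or peculiar to the transgene, would leave labelled descendants in the adult. They would lack both GLP-1 and chromogranin A, and we could easily dismiss them as background or miss them by framing images on the epithelium. Would a few matter? Here they could, because Lkb1 loss in gut mesenchyme is sufficient to drive polyps. We might then blame L cells for growths that began in the stroma.

We should therefore expect labelling in most L cells and some other enteroendocrine cells, with a real risk of additional cells in the lamina propria and muscle. We can be confident about the endocrine labelling, while the mesenchymal labelling is uncertain but plausible enough to affect the order. Let us add an antibody to alpha smooth muscle actin and image the full wall thickness in each region, counting labelled cells outside the epithelium. If they appear reproducibly, this line alone will not be enough to assign an Lkb1 phenotype to L cells.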